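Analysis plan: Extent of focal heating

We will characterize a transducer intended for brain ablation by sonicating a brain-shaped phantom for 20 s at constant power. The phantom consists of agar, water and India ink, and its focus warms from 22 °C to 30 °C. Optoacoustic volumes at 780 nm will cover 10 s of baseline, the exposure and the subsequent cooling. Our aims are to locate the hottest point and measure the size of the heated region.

A hasty map of raw brightness would confuse strong illumination with strong heating, so we will use the customary map of fractional signal gain.

That map can mislead during actual brain ablation. Coagulation increases scattering and probably cuts the light reaching the core, whose signal can then drop while heating continues. Lesions are then sought as interrupted heating curves in shells around the focus. Our phantom, however, contains nothing that coagulates, and its optical properties should be stable between 22 °C and 30 °C. The signal will follow the Grüneisen parameter, so the greatest gain will mark the greatest warming.

1. We will calculate each voxel's baseline median B and express its signal S as (S − B)/B. This cancels fixed differences in light delivery and ink concentration.
2. We will mask voxels whose baseline is near the noise floor, because their ratios are unstable. Voxels that decrease from the first moment of heating will be excluded as probable limited-view artifacts.
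3. We will average the last half second before switch-off, when warming is greatest, and report the position of maximum gain as the hottest point.
4. We will measure the full width at half maximum through that point along the beam and both lateral axes. For widths a, b and c, the heated volume will be reported as V = πabc/6.
5. We will confirm that distant regions remain level, and that the focal trace rises smoothly and recovers after switch-off. Any failure will prompt a check of laser stability and acoustic coupling.
6. We will repeat the exposure after complete cooling and report the variation in position and widths.

These measurements will describe warming only. Evidence for the signal drop in coagulating brain varies between groups, so anyone taking this transducer on to tissue should check the direction of the change against histology.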